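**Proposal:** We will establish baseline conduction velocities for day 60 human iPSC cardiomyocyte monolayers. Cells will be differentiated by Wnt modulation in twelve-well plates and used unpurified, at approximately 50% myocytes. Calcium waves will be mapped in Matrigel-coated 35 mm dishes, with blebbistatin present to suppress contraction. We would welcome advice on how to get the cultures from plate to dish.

**Review:** Most readers will think first of motion artefacts, but suppressing contraction deals with those. My concern is that you define the endpoint closely and leave the preceding two months open. Cells enter a procedure in whatever state their upbringing produced, and identical treatment afterwards may not reset it. Fragile Lactococcus mutants, for example, resist bursting in water if previously grown with salt, even once it has been washed away, probably because growth has set their internal pressure.

Your procedure is dissociation, and the upbringing is the stay in the twelve-well plate. It will be tempting to prolong that stay to limit overgrowth in the dishes. However, at around day 20, unpurified cardiomyocytes can lose much of their ability to knit back into a uniform sheet. The reason is unknown. A late transfer would probably give you low velocities and broken waves, which you would then report as normal for day 60.

Please specify an age at dissociation in its own right, between days 12 and 18. I suggest day 15 for every batch, provided that coordinated beating has begun. Use about 5 minutes of TrypLE at 37°C, and seed in RPMI/B27 with 10 µM Y-27632. The sheets need at least 10 days to recover, and should spend all the remaining 45 in their mapping dishes. Since the boundary is approximate, check a new line by replating on days 14, 18 and 24 and mapping at one common age.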